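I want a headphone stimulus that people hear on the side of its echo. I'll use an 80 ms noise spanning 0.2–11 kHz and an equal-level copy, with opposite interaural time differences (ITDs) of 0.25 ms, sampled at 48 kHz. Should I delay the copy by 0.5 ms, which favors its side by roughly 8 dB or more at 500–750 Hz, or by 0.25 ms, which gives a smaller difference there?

Rounding of such short delays is a common concern, but yours are exactly 24 and 12 samples. Notice, though, that you're ranking candidates by a cue's local strength. When an observer pools evidence over a wide range, a large difference contradicted elsewhere can count for less than a modest, consistent one.

At 0.5 ms, your impressive low-frequency advantage reverses at 1 kHz and keeps alternating above that. Listeners mostly report the leading side, so you would get the opposite of the stimulus you want.

Alternating level differences appear to exert little net pull, and the overlap itself favors the lead despite neutral long-term phase, probably because ITDs matter most as within-band envelopes climb. The lag wins when level differences agree across frequency, so set the delay equal to the ITD, at 12 samples each. Check that the copies coincide in the lag-side channel, giving a gain of 2 everywhere, and fall 24 samples apart in the other. Keep that equality exact, and pilot any departure from it.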